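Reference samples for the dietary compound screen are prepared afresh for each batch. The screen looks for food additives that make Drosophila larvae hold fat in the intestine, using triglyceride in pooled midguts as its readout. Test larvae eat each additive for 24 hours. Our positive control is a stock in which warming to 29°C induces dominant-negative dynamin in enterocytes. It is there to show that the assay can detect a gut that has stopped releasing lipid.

The usual practice is to treat controls as long as test animals, but this stock's droplets largely fade by 24 hours, perhaps because uptake declines too. A working assay could then appear faulty.

1. Start warming this stock 6 hours before dissection, because its lipid surplus develops within 3–6 hours.
2. Warm driver-only larvae alongside it, since temperature also affects metabolism.
3. Confirm loading in siblings with Nile red, because the timing rests on qualitative second-instar images.
4. If staining is weak, try shorter inductions first, as the peak may have passed.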